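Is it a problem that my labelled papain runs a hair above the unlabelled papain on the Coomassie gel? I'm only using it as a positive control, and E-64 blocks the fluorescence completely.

No, a slight upward shift is just what you'd expect. The probe stays covalently attached to the active-site cysteine in SDS, and a typical fluorescent probe adds about 1 to 2 kDa to a protein of roughly 23 kDa, which is enough to see on a good gel. The dye's charge and hydrophobicity also affect migration, so the shift needn't match the added mass exactly.

Complete block by E-64 is the result that matters, because it shows that the fluorescence depends on an available active site. Your positive control is doing its job, and you can keep using it as it is.

If the E-64 lane is on the same Coomassie gel, its band should sit with the unlabelled papain, since E-64 adds only about 0.36 kDa. You may also see a close doublet in the labelled lane on some gels. Commercial papain usually contains some irreversibly oxidised enzyme that can't take up probe, so a lower, nonfluorescent band wouldn't be a concern either.

For routine runs, bear in mind that enough papain to see by Coomassie can saturate the fluorescence scan and spill signal into the next lane. Around 10 to 100 ng is usually plenty for fluorescence, and an empty lane beside it protects weak sample bands. Always scan before staining, because Coomassie quenches many dyes.

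To save time, you can label one batch, boil it in reducing sample buffer and freeze single-use aliquots in the dark. Those will check the gel and scanner, but label papain afresh whenever you want to test that day's probe and buffer.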